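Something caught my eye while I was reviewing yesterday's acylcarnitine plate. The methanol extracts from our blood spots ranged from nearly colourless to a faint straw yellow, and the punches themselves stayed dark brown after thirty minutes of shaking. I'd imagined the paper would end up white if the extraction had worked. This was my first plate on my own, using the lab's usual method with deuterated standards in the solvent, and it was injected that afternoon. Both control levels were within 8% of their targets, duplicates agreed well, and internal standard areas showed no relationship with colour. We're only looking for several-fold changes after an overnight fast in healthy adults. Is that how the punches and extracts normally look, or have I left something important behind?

Yes, that's how they normally look, and nothing you describe suggests a problem. Methanol denatures haemoglobin and fixes it in the paper along with most other proteins, while the acylcarnitines dissolve out. The punch therefore stays dark brown, and the extract is relatively clean. You would only expect pale paper and a red extract with a largely aqueous solvent.

The range from colourless to straw yellow is also ordinary. It reflects small amounts of pigment, such as bilirubin and traces of haem, which vary between people and with the age of the spot. Colour isn't a measure of acylcarnitine recovery.

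Your own checks are the better evidence:

- Both controls were within 8% of target. Assuming they are the usual dried blood controls, they test the extraction too, which standards added in the solvent cannot fully do.
- The duplicates agreed, so punching and extraction were consistent.
- Internal standard areas didn't track colour, so there is no sign that the yellower extracts suppressed the signal more.

A little analyte always stays in the paper, but that is part of the established method and won't obscure several-fold changes. Go ahead and process the results under your lab's usual acceptance criteria, with no need to re-extract. For future plates, keep the same solvent and thirty minutes of shaking, as adding water to clear the punches would mainly bring out more protein and salt.

If you ever see one distinctly red or cloudy well, check for a damp spot or transferred paper fibres and repunch that sample.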